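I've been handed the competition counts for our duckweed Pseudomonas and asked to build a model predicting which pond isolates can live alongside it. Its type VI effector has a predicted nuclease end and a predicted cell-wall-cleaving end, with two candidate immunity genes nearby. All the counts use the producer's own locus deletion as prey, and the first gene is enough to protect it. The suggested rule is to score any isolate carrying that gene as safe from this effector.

That rule concerns other species, yet all I have is self-competition. The producer might tolerate the cell-wall domain even without immunity. I'd get exactly these counts, and my model would call vulnerable neighbours safe. A secretion blot or catalytic mutant wouldn't tell me otherwise. I know of little evidence on how common this is, so I need a direct test.

I'll see whether laboratory E. coli is sensitive to each domain, sending the wall enzyme to the periplasm. I can't use our wild type as attacker, because its other effectors would swamp the signal. I'll identify them from secretomes, delete them along with ours, and check that Hcp still comes out while killing matches a secretion-deficient strain.

Then I'll add back empty vector, full effector or each secreted truncation, and challenge both species carrying no candidate, each alone, or both. If the wall domain kills only E. coli and the second gene blocks it, my rule needs both genes for isolates susceptible to both domains. If it kills neither, I'll try some pond isolates before dropping it.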